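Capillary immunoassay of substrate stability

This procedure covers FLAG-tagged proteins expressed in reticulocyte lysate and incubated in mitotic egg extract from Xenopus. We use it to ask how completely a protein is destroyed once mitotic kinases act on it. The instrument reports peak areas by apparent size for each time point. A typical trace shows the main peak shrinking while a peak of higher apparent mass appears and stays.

Each trace records the combined work of lysate and extract kinases. Phosphorylation during translation can push molecules toward a hyperphosphorylated form that resists destruction, so direct addition may exaggerate the lasting peak. Evidence is limited to one transcription factor, so check each new substrate.

1. Reserve part of the translation untreated, because the comparison measures the bias.
2. Rock another part with alkaline phosphatase agarose for 30 minutes at 37°C, titrating until the fastest species alone remains. Immobilizing the enzyme lets you keep it out of the extract. Include plain agarose to control for heat and sticking.
3. Pass every portion through a desalting spin column (about 6 kDa; 20 mM Tris-HCl, pH 7.5) to trap any beads.
4. Combine 2 µL with 18 µL of a shared extract at 25°C and sample for an hour. Equalize lysate content, because its kinases remain.
5. Divide total substrate peak area by the initial total, so that shifting is not counted as loss.
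6. Retain the treatment if it delays the upper peak and deepens degradation. Otherwise, omit it.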